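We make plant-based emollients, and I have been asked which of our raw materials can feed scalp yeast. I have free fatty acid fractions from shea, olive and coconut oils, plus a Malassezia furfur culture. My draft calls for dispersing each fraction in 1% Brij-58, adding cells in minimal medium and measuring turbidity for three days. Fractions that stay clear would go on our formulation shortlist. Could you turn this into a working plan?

Disperse the fractions in Tergitol NP-40, or you could shortlist materials that feed the yeast very well. Brij-58 suits baker's yeast synthase mutants, but lipid-depleted M. furfur will not grow in it even when given oleic or palmitic acid. In 1% Tergitol, both are good nutrients, while the detergent itself supports nothing.

First remove lipid reserves, which could create faint positives. Pick colonies into plain water, then shake roughly 5 million cells per ml in lipid-free, detergent-free minimal medium for three days at 33°C.

Next, qualify your culture in each detergent with and without 1 mM palmitic acid, because the evidence does not extend across strains or to your mixtures. Proceed once palmitic acid in Tergitol gives growth and Tergitol alone does not.

For screening, warm each fraction into 10% Tergitol at about 10 mM total fatty acid and filter. Combine 15 µl warm stock, 15 µl cells and 120 µl medium. Measure OD600 hourly for 72 hours, shaking at 33°C, against cell-free blanks of each fraction. Check cloudy wells microscopically, especially with stearic-rich shea.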